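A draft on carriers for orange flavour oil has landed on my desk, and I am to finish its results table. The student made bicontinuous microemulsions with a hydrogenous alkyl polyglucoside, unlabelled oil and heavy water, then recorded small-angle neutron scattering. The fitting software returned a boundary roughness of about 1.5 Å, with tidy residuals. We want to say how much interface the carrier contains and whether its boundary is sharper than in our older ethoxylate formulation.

I cannot call this boundary sharper on that evidence. The software's expression, I = Kq⁻⁴exp(−q²t²), allows only a single smeared step. Glucoside headgroups and their water probably scatter as an additional thin layer, cancelling some of the damping. The roughness t then falls and S/V rises while the residuals stay tidy. Testing that explanation would take contrast variation.

So I will refit with the incoherent background pinned independently and inspect q⁴exp(q²t²)I over the whole tail. It must be flat beyond the peak. Any bulge that no reasonable background or t removes disqualifies the fit.

I also need a yardstick that does not depend on K. A Teubner–Strey fit of the peak supplies the period d, and geometry predicts S/V of roughly 12 to 14 times φ(1−φ)/d, where φ is oil/(oil + water) by volume. If πφ(1−φ)K/∫q²I dq comes out well above that, it is probably inflated.

The table will lead with d and the correlation length. Area and roughness go in as apparent values if the tail is flat, and otherwise both stay out.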